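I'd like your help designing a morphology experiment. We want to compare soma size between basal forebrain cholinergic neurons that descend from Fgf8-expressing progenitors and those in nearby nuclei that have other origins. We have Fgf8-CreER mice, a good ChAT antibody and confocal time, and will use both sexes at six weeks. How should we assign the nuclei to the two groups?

Think about how anything gets into your "other origins" group: it will be by default, for lack of a lineage mark. A group defined that way collects every detection failure, including cells whose forebears were never marked and cells that carry the mark without expressing it.

If you used the standard ROSA26R lacZ cross, a nucleus rich in unstained Fgf8 descendants would be filed as unrelated. You might dilute a real size difference, or credit ancestry for a difference between two nuclei of the same lineage.

So don't take a ROSA26R blank as evidence of another origin. Get recombination right first, since good drivers label most adult forebrain neurons with it. Make sure that the driver has no neomycin cassette and is active before your neurons are born, and compare tamoxifen at E8.5 and E9.5.

That broad labeling doesn't guarantee coverage of cholinergic cells, and ROSA26R seems to skip some neurons in your lineage. The reason is unknown and reports vary from lab to lab, so run your own comparison. Set up separate crosses to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter that leaves progenitors unlabeled. Compare them at E18.5 with dosing and section levels matched, then follow the Tau animals to six weeks and co-stain for ChAT. For each nucleus, divide double-positive cells by all ChAT-positive cells to get the labeled share. This lineage supplies most basal forebrain cholinergic neurons, so you may find no blank nucleus and need to compare labeled and unlabeled cells within each one; either way, name the comparison group "no lineage label detected", since it may include descendants that escaped recombination.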